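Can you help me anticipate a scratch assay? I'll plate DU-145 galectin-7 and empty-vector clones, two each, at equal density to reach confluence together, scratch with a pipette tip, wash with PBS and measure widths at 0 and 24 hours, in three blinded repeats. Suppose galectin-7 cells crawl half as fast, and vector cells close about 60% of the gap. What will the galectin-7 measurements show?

Let's draw a gap, say 600 µm wide, and follow the cells that fill it. Vector cells close 60%, or 360 µm, so each edge advances 180 µm in a day. At half that speed, each galectin-7 edge advances 90 µm and leaves a gap of 420 µm. Neither wound has closed, so the endpoint can still show the difference.

Now we go back to the scratch and ask where else cells can go. Some are torn off and removed by the PBS, which keeps them from settling in the gap. If galectin-7 altered adhesion, the tip might strip a wider band, but our time-zero measurement captures that. It matters mainly for percentages, because the same advance closes a smaller fraction of a wider wound. We should therefore return to the same positions and report distance closed as well.

During the next 24 hours, cells can also divide or die. DU-145 cells take roughly 30 hours or more to double, and crowding slows division behind the edge. Clones that reach confluence together from equal seeding are unlikely to differ greatly in net growth. Suppose, as a rough allowance, that division supplies a fifth of vector closure and contributes equally in both groups. We would then get 12 percentage points from division and 24 from crawling, giving 36% closure instead of 30%. Division would have to dominate closure to hide the slower crawling, which is unlikely here. Galectin-7 can sensitise cells to apoptosis, but we are applying no death stimulus, and these clones grow to confluence normally.

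So we should expect the galectin-7 clones to close about 30% of the gap, perhaps slightly more. Their wounds will retain about 70% of the starting width, against 40% for vector, making them roughly 1.75 times as wide at 24 hours if the scratches started alike.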